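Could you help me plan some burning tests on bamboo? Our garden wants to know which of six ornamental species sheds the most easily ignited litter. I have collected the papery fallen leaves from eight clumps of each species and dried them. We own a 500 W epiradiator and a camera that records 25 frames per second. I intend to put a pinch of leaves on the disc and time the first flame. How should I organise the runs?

Laying leaves on the disc is the usual procedure, but leaves this thin and dry may flame as they land. All six species would then score nearly zero, and extra runs or faster filming would be unlikely to separate them.

Reduce the heating first. Fix 2-mm wire mesh about 1 cm above the disc, and use a thermocouple to check for 370–400 °C at the empty mesh, with a steady upward airflow of 0.1 m/s. Load 0.2 g of 2-cm pieces and count frames from placement to first flame. Aim for delays of a few seconds.

These settings rest on limited evidence from grasses, so try your thinnest and thickest litter before committing. The quickest sample should take clearly longer to ignite than to place, and the slowest must still flame. Raise the mesh if ignition is immediate, or lower it if leaves only smoulder. Then lock the height, choose replication from the pilot variance, and check that the final delays do not bunch near your timing limit.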